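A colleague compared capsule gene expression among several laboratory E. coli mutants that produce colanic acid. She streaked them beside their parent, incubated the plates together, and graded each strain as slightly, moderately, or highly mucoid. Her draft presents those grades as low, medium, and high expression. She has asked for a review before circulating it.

The grades are valid descriptions of colonies, but the draft should call the expression ranking undetermined. Abundant slime is associated with polymer that has been shed. A mutant that retains its capsule can appear only slightly mucoid despite much higher transcription. The following work would support a ranking.

1. Grow broth cultures using the plates' medium and temperature. Collect exponential and stationary samples, because strains can trade places between phases.

2. Test the harvest before relying on it. After spinning 1 ml at 3,300 × g for 10 minutes, express mid-depth turbidity as a fraction of the starting value. Persistent cloudiness suggests anchored capsule, and pouring off that liquid could remove the very cells being sought. Keep them in the sample. Rule out viscous medium by confirming that resistance persists after dilution and that added wild-type cells sediment normally.

3. Base the ranking on RT-qPCR of *wza*, with *rprA* as another indicator of Rcs activity. Normalize first to 16S rRNA and then to the parent. This is the essential replacement for the grades.

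4. Determine total polymer by boiling whole culture for 15 minutes, clarifying, digesting nucleic acids and protein, and dialyzing. Measure fucose against standards near 400 nm using the sulfuric acid and cysteine reaction.

5. Spin an unboiled portion of that culture at 15,000 × g for 30 minutes and process just the clear top zone. Do not filter it, since 0.45 µm membranes can retain free polymer. Cell-free fucose divided by total fucose gives the shed fraction, and the rest is cell-associated.

6. Verify that a *wcaJ* or *rcsB* deletion removes both mucoidy and resistance to pelleting.

The revision should not claim that drier colonies indicate stronger activation. The evidence for the mismatch is narrow, and broth may differ from agar, so she should report appearance, transcripts, and shedding separately.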